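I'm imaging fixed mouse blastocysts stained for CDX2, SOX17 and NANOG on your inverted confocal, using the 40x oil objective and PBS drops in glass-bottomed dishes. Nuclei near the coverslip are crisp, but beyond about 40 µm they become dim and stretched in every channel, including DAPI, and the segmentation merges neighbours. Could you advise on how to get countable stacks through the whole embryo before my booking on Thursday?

This looks like spherical aberration from focusing an oil objective (refractive index 1.52) into PBS (1.33), which dims and stretches every channel with depth. Poor antibody penetration wouldn't explain the distorted DAPI.

My first choice is to keep the embryos in PBS and use a 40x water immersion objective, if one is available for your booking. Use a #1.5 glass bottom, check that the working distance comfortably exceeds 100 µm, and adjust the correction collar for the brightest deep nuclei. A silicone objective is also good.

If you need to stay with oil, raise the index of the sample. Take the embryos through 25%, 50% and 75% glycerol for about 10 minutes each, then into a roughly 90% glycerol antifade mountant (about 1.46). The gradual steps limit cavity collapse, and a 120 µm spacer prevents crushing if you add a coverslip. Try a few spare embryos by Wednesday. Failing that, a 20x dry objective of about NA 0.8 often gives countable stacks in PBS.

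For acquisition, I'd start with these settings:

- Set the pinhole to 1 Airy unit, with 1 µm z steps and pixels of about 0.3 µm.
- Scan sequentially to limit bleed-through, with DAPI last to reduce bleaching.
- Ramp laser power with depth if needed, avoiding saturation. Extra power won't fix the stretching, and ramping complicates intensity comparisons.
- Use small drops under mineral oil, with the embryos settled on the glass and the inner cell mass facing down where possible, since those nuclei are hardest to separate.

At the start of the session, take one stack and inspect the XZ view. Deep nuclei should look much like shallow ones, with visible gaps between them. Segment on DAPI in 3D with Cellpose, StarDist or MINS, entering the correct voxel dimensions, then assign markers within those masks. Check two or three embryos against manual counts before running the batch.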